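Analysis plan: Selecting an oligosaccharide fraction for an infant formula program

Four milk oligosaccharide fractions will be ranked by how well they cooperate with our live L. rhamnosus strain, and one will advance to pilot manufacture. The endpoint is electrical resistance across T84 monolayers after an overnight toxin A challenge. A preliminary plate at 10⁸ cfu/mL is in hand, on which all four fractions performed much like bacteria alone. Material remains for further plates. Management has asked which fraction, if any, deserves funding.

No fraction will be ranked or dropped on the preliminary plate. Synergy can disappear above 10⁷ cfu/mL, making useful and useless fractions look alike.

Ranking will follow a titration centered near 10⁵ cfu/mL. Washed bacteria will be tested under toxin in tenfold steps from 10³ to 10⁸, alone and with each fraction. Each fraction will be used at a concentration giving under 10% protection by itself.

With R defined as final over baseline resistance, protection will be 100 × (R_test − R_toxin)/(R_reference − R_toxin). The reference will be 20% MRS broth plus toxin. At each inoculum, synergy will be combined protection minus the two separate protections. Fractions will be ranked by peak synergy, with the range extended for any peak at an edge.

Wells will not be excluded for acidity, because protective cultures can approach pH 5. High toxin-free resistance will not qualify a dose, because excess bacteria may harm only challenged monolayers.

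Support for 10⁵ is limited and the optimum may differ between fractions, so funding will depend on independently reproduced peaks.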